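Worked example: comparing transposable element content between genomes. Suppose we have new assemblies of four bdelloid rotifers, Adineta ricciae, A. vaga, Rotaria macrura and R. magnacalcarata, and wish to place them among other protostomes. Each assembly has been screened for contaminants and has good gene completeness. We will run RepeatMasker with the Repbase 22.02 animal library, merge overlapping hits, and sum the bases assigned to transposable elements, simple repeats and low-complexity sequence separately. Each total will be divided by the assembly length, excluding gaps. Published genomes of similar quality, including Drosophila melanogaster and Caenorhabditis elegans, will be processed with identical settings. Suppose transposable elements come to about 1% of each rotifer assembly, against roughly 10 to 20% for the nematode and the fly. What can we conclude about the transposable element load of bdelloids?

RepeatMasker finds sequence that resembles its library, so each percentage reflects both the elements present and how well they have been catalogued. The fly and nematode have exceptionally well-curated repeats in Repbase. Bdelloids are distant from most catalogued animals, and their entries come largely from A. vaga. Because transposable elements diverge quickly, many families, especially in Rotaria, could go unrecognized. Identical settings do not remove this bias.

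Closing the gap entirely would require about 90% or more of the rotifer elements to be missed. That is a lot, but a severalfold undercount is quite plausible and would turn an extraordinary deficit into a modest one. Assemblies can also collapse or omit repeats, which good gene completeness does not exclude, although that is probably the smaller effect.

The supported conclusion is only that about 1% of each assembly matches known transposable elements. This is a lower bound, and the true load is probably higher. Bdelloids may still be relatively poor in these elements, but a ten- to twentyfold difference has not been shown. Comparing loads requires de novo libraries built in the same way for every species, for example with RepeatModeler, screened for host gene families and combined with Repbase. A read-based estimate should then check for repeats lost during assembly.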